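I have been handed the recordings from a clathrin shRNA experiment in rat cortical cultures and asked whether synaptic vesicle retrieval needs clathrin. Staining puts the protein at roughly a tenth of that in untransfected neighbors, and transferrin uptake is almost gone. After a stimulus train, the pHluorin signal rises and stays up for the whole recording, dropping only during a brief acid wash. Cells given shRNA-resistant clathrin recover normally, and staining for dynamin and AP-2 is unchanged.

Before I write this up, is the depletion deep enough to interpret? That worry arises when retrieval looks normal. About a quarter of the usual clathrin can keep vesicles recycling while transferrin uptake is already largely lost, and retrieval may collapse only near an eighth. To claim independence, I would need to plot both processes against residual protein over a series of depletions.

But my traces stay up. Whatever clathrin remains is plainly not sustaining retrieval, so it cannot be hiding a requirement. The acid wash places the reporter on the surface, and the rescue ties the defect to clathrin. I can take the straightforward reading without building a series.

I will normalize each trace as (F − baseline)/(peak − baseline) and compare initial decay slopes in percent per second, since nearly flat traces give unreliable time constants. Then I will report that retrieval depends on clathrin in these cultures, without claiming which step fails. Results from other labs are mixed, so anyone using another preparation should check the dependence there.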